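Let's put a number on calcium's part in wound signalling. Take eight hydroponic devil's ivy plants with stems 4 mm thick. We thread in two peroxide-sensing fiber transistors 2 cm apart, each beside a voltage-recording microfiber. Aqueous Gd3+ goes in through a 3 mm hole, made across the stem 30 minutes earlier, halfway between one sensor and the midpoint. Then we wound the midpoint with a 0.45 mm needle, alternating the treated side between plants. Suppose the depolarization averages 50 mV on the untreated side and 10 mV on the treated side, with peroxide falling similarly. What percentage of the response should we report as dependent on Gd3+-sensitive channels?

The arithmetic gives (50 − 10)/50, or 80%, but we must ask whether the hole alone could cause that drop. A centred 3 mm hole across a 4 mm stem removes roughly 85% of the cross-section, cutting much of the vascular tissue that carries the signal. Thirty minutes will not repair it, and our untreated side has no hole. Alternating sides leaves that difference intact, and peroxide would fall with either damage or channel block. We need matched holes receiving vehicle, or preferably gentler delivery, with good transmission on the vehicle side. From these data, we cannot report any percentage as dependent on Gd3+-sensitive channels.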